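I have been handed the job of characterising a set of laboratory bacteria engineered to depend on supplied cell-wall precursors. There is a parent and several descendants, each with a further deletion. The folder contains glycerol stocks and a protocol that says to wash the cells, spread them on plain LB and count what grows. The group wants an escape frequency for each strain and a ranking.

What must a cell do to be counted? It has to bypass the requirement and then hold together through many divisions. A partial bypass could leave a wall too weak for LB, and I would score that cell as contained. For D-alanine, I might miss about nine in ten. If the strains escape by different routes, even my ranking could be wrong.

So I need osmoprotective plates beside the LB. Their final composition will be 37.5 g/L brain-heart infusion, 10 g/L agar, 100 g/L sucrose and 5 mM magnesium sulfate, with the last two autoclaved apart from the rest.

Every independent culture, including the parent's, goes on both, with supplements omitted singly and together. Fully supplemented plates give my denominators. I will count at 37°C until nothing new appears, and restreak without switching medium. Then I will calculate frequencies and ratios per medium, with confidence intervals, and quote each strain's worst figure.

The evidence for this gap covers only a few E. coli strains, so my paired plates must establish its size here.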